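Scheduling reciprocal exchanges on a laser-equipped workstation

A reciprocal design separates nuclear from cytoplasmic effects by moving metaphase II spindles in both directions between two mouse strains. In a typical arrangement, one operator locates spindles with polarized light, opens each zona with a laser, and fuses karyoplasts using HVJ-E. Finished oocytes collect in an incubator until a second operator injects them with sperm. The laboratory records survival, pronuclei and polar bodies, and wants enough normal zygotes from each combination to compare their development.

The most important scheduling decision is to inject before exchanging spindles. A laser eases passage through the zona, but aspiration and fusion can still activate the oocyte, probably by admitting calcium. Cells queued for injection may thus resume meiosis without sperm, and newly fused membranes may also withstand injection poorly.

Set aside uninjected spindle donors from each strain, and handle recipients in batches small enough to avoid any waiting.

1. Inject a sperm into each intact recipient, keeping clear of the spindle.
2. Transfer it at once to about 2.5 µM (1.2 µg/mL) cytochalasin B for 5–10 minutes.
3. Withdraw its spindle using a pipette of 15 µm inner diameter.
4. Collect the donor spindle with a 12 µm pipette. In a 5:3:2 mixture of 10% polyvinylpyrrolidone, serum substitute and cytochalasin medium, push out the cytoplasm on each side in turn and swing it off without rupturing the membrane. This limits mitochondrial carryover.
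5. Immediately expose half the karyoplast to HVJ-E for 40–60 seconds. Place it beneath the recipient's zona and press it against the membrane for 3–5 minutes.
6. After fusion, wash thoroughly and culture. Residual cytochalasin can block release of the second polar body.

For each combination, normal fertilization equals zygotes with two pronuclei and a second polar body divided by reconstructed oocytes. It can approach the rate in injection-only controls. Carryover, measured by digital PCR, equals spindle-donor mitochondrial DNA copies divided by total copies.

This sequence rests on limited mouse evidence, and results elsewhere are mixed. Younger oocytes may benefit less, delays after injection are untested, and clinical safety is unestablished. Confirm the advantage in your strains by running both orders within sessions, using roughly 80 age-matched oocytes per order. Stain tubulin and DNA in a subset, including transfer-first oocytes just before injection, when anaphase figures would reveal premature activation.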